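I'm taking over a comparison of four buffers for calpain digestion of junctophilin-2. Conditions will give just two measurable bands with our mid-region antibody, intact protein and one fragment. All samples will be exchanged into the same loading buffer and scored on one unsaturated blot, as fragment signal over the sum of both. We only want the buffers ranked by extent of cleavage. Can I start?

Uneven loading won't matter, since each score is a ratio within a lane. That ratio does mix two species, though, and a share of signal differs from a share of molecules whenever one is easier to detect. This antibody may well underread the fragment despite its intact epitope. To quote a percentage cleaved, I'd need an independent measurement.

To spoil a ranking, however, the bias would have to differ between lanes. I have the same two species under the same blotting conditions throughout. Whatever fixed weight the fragment gets, more cleavage still gives a higher score, so the order survives.

I'll go ahead as written and list the buffers from most cleavage to least.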